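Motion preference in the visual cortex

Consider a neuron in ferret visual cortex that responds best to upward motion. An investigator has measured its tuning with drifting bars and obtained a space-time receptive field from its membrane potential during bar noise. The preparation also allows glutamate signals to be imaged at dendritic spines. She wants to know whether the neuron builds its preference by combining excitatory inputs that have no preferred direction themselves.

The central experiment is to map each input in both space and time. The somatic map can reveal staggered kinetics, but every bar recruits many synapses, so their separate shapes are lost. Gradients in size, orientation or surround can be nearly as effective as staggered kinetics while leaving no distinctive mark on that map.

First test the spines with motion, and treat any that are already directional separately. Present independent light and dark bars at several orientations, choosing a width well below that of an input's field. For each spine, average the signal after bar onset at each location. The central trace gives kinetics, the profile at peak time gives half-maximum width, and the flanks give the surround. Comparing orientations gives elongation.

Regress each property on receptive field position along the preferred axis, accounting for neuron and animal. Add the fitted inputs to predict fresh motion trials, then remove the variation in one property at a time to estimate its contribution.

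This validation matters because the reasoning derives from feedforward models, and detectability under imaging noise is uncertain. Inhibition requires its own measurements.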